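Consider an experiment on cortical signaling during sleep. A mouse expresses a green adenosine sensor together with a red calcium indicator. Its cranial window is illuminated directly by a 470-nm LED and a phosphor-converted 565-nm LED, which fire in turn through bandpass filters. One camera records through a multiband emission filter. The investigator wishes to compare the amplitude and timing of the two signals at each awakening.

Fit a 450-nm longpass filter in the 565-nm excitation path before recording. Published spectra make this seem needless, since green indicators hardly absorb at 565 nm. The LED, however, has a secondary peak near 425 nm, and a bandpass rejects light only over a limited range. Transmitted violet light excites the adenosine sensor, and the camera accepts that emission as part of the red frame. This can reduce calcium ΔF/F and add sensor and hemodynamic fluctuations that exaggerate correlation at zero lag.

The magnitude is poorly characterized and must be measured on each instrument. Compare 565-nm images of a green-only specimen with and without the longpass. A decrease exceeding normal transmission loss demonstrates leakage, and recordings affected by it should be replaced.

Only then should the opposite direction be treated. Blue light excites the red indicator regardless of the longpass. Its contribution is removed before normalization by F470(corrected) = F470 − C × F565, where C is the blank-subtracted slope of F470 against F565 for pure red protein at the experimental settings. This subtraction adds noise and neglects hemoglobin absorption, so omit it when contamination is slight.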